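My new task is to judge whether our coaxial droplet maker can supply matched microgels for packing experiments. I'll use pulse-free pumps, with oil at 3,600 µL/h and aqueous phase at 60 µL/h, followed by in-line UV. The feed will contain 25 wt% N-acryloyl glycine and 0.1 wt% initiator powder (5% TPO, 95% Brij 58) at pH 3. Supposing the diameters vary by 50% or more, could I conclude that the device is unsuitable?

Pump pulsation would be everyone's first suspect, but these pumps are pulse-free. The weakness is that I'd be judging a system at a single, plentiful dose of one ingredient. An excess can change which process dominates and hide what the system does well. Oilseed membranes flooded with a lipid substrate reportedly break it down, though at natural levels they mainly build it into a larger lipid. The cause there is unknown.

My competing processes are dripping and jetting, and the powder's surfactant probably favours jetting by lowering interfacial tension. Just 0.1 wt% can produce this much scatter, so I could be rejecting a perfectly good device.

A fair trial needs the lowest loading that gels. I'll start at 0.001 wt%, using 10 mg of a 0.1 wt% aqueous stock per gram of feed, and leave the flows alone. That is enough to cure the droplets if I hold the monomer at 25 wt% and give about 20 minutes of UV, which takes 1.2 mL of tubing. I'll confirm conversion by FTIR and judge the device on 100 of those particles, accepting a coefficient of variation below 10%.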